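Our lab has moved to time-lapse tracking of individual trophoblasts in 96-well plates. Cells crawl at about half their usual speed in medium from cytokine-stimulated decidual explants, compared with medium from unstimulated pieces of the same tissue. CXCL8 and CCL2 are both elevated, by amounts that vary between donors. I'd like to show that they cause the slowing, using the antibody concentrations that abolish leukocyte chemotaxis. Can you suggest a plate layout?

Give most of the plate to antibody dilutions in both media. A concentration that abolishes leukocyte chemotaxis is chosen to eliminate signaling, yet trophoblasts appear to move best with a modest amount. Eliminating it could leave your tracks just as short, even if excess chemokine caused the original defect.

Before plating, measure both factors in each donor's paired media and work out 1 − unstimulated/stimulated. A threefold rise suggests blocking roughly two thirds. Use this only to rank donors, since it is unvalidated and cannot be converted into a dose.

Lay out three series, one for anti-CXCL8, one for anti-CCL2 and one for the mixture, which may work at less of each. Begin with 0, 0.125, 0.25, 0.5, 1 and 2 µg/mL. Shift these for potency and load, but keep the spacing twofold or tighter, as the useful window can be narrow. Repeat all three series in unstimulated medium. Add isotype wells at each total IgG concentration in both media, and serum wells to show that the cells can move.

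With mean speed per well as the readout, calculate:

Rescue = (stimulated with antibody − stimulated with isotype)/(unstimulated with isotype − stimulated with isotype).

Keep that isotype reference, because two antibody-treated groups can match simply by both being slow. Choose the smallest dose that comes close to 1 and leaves speed in unstimulated medium intact. Confirm it with the doses on either side in independent batches, retitrating for donors whose levels differ. Any invasion or chemotaxis assay will need its own titration.

Recovery that vanishes at higher doses, with slowed controls and inert isotype, points to over-neutralization. If you see only slowed controls, fill in lower and intermediate doses before pursuing other mediators. Support for a bell-shaped response is slight and comes from scratch assays, so also track cells in unstimulated medium spiked with graded recombinant chemokines.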